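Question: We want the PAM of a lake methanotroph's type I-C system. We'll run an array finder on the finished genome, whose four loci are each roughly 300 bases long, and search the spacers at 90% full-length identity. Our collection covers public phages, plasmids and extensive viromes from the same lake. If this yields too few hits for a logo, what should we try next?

Best answer: Most people would suspect a poorly matched database, but yours already samples the right habitat.

Notice instead how few copies the program gets for learning its pattern: about five per locus. With so little to go on, imperfect copies can shift the dividing line for everything it extracts. In type I-B, degenerate end repeats are the probable reason that some repeats get called short. I can only suspect this in I-C, but eight leftover bases would bring about six mismatches, sinking real targets. Loosening the cutoff might recover them while leaving the PAM concealed under a 5′ overhang.

Your next step is to see whether these small arrays have repeat attached to every spacer. Orient each family using a characterized I-C repeat, and compare distinct spacers column by column from both ends. Stray repeat should show as several near-constant positions followed by a sudden drop in agreement. Give that block back to the repeat, verify that the internal copies match, and rerun at your original threshold.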